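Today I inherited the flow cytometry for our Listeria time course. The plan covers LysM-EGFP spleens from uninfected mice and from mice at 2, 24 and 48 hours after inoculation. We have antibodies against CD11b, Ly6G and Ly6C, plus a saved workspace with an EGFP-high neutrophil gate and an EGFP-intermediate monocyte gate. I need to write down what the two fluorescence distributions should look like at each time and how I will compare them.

The prediction that matters most is that the peaks should largely overlap once infection is established. I expect a severalfold gap at rest and probably at two hours, but a ratio falling toward one at one to two days. EGFP tracks lysozyme promoter activity, which need not stay constant as cells become activated or younger cells arrive. The saved gates would still return numbers, but with the wrong names attached. Support for this convergence is narrow, so I must find its onset myself.

1. I will run uninfected and infected spleens at identical settings, using the project's actual dose and times, since a check only covers the conditions it includes.
2. I will leave EGFP out of the gating. From CD11b-positive cells, I will select neutrophils as Ly6G-positive and Ly6C-intermediate, and inflammatory monocytes as Ly6G-negative and Ly6C-high.
3. For every mouse, I will divide median neutrophil EGFP by median monocyte EGFP.
4. I will bin both histograms identically, scale each to sum to one, and add up the smaller value in each bin. That sum is the overlap. For equally common populations, the best possible error from brightness is half of it, so an overlap of 0.8 would mean misnaming at least 40% of cells.
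5. I will confirm that uninfected peaks separate and that the antibodies still distinguish both populations after infection. If both hold, merging probably reflects biology. If the controls fail, I will troubleshoot first.
6. I will compare each population with its own baseline. Monocytes that brighten would swell the old neutrophil gate, while neutrophils that dim would drop out of it.
7. At times with substantial overlap, I will pool cells known only by EGFP as myelomonocytic. Any claim about one subset will need another label, or a depletion shown by surface staining to be selective.

If we add liver, another infection or another reporter, I will repeat the check.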